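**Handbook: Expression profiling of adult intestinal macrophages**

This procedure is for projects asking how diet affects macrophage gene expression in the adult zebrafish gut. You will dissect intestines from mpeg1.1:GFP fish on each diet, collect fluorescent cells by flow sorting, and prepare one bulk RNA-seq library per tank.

1. Measure each diet's sort purity before making libraries. Whole five-day larval sorts include non-macrophages, whose transcripts enter bulk profiles, and adult gut sorts may too.
2. Stain sorted cells by HCR for *mfap4* against pooled *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2*, which flag other cell types. Require a preset *mfap4*-only share, such as 95%.
3. Below that, try adding a second macrophage reporter. Its benefit is unproven, so recount and check for excluded macrophages.
4. Submit only passing sorts. Otherwise, sequence single cells, which can be identified individually.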